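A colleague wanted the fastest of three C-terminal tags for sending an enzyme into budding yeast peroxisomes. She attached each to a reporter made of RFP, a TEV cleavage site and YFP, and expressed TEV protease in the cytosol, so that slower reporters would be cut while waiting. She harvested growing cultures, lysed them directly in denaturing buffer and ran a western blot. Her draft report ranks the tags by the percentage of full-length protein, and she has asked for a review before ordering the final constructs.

This blot could hide a tenfold difference. Peroxisomes admit folded complexes, so protease probably enters on the reporter and keeps cutting, although that entry is inferred. Fast lysis cannot undo cleavage in living cells. She should image RFP instead, since it stays inside once imported. Using YFP to outline peroxisomes, she should divide mean peroxisomal by mean cytosolic RFP, both background-subtracted, to obtain B. The imported fraction is approximately Bv/(Bv + 1 − v), where v, the peroxisomal volume share, is about 0.0085. At matched protease levels, the highest fraction identifies the fastest tag.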